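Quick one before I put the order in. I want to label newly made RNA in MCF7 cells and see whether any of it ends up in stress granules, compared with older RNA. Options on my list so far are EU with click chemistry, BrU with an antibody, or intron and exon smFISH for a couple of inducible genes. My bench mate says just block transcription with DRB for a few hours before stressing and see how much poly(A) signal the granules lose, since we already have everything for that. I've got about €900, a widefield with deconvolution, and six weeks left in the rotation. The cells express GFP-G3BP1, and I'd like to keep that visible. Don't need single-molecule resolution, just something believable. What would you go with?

I'd go with EU and click chemistry. It labels the RNA directly, lets you compare ages by pulse and chase, and one kit should fit your budget. Choose a far-red or red azide. The copper quenches GFP, so restain afterwards with anti-GFP or anti-G3BP1.

For new RNA, give 1 mM EU for an hour, wash, then stress with 0.5 mM arsenite for 45 minutes. For older RNA, give the same pulse and chase in medium with excess uridine (about 5 mM) for 4 hours or overnight before stressing. Fix in 4% PFA, permeabilise with 0.5% Triton, click, then immunostain. Include no-EU and unstressed coverslips.

Spend the first week checking that you can see cytoplasmic signal, and extend the pulse to two hours if it is weak. Nuclei will be very bright, so expose for the cytoplasm and exclude granules next to the nucleus. Measure EU in GFP-defined granules relative to the surrounding cytoplasm, in about 50 cells per condition over three experiments, using that ratio because total labelling will differ between ages.

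Much of the label goes into rRNA, especially what survives a long chase, so your conclusion will be about total RNA. Repeating the short pulse with low-dose actinomycin D (about 50 ng/ml) suppresses rRNA labelling, but check that granules still form normally.

DRB is a cheap supporting experiment, but I wouldn't rest the claim on it. Blocking transcription also depletes short-lived mRNAs, redistributes RNA-binding proteins and can suppress granule assembly itself, so lost poly(A) signal could just mean fewer or smaller granules. If you try it, compare granule number and area in stressed cells with and without DRB. BrU avoids copper and is a reasonable substitute, though antibody access within granules is less certain.

If EU is still too faint after two weeks, switch to exon smFISH for one inducible gene, such as oestrogen-induced GREB1, stressing early or late after an induction pulse. Skip the intron probes, which mostly mark nuclear transcription sites.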